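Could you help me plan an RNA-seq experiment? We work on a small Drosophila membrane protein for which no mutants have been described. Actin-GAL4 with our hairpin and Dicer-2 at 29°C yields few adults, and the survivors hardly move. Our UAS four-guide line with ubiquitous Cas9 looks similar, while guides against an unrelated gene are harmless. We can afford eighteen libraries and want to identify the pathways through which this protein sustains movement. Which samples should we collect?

Most people would sequence both treatments against controls and keep the shared changes. However, unrelated artifacts can each make flies immobile, and the overlap could simply be the expression profile of a sick animal. Your harmless control says nothing about where your own guides cut. Hold the libraries until you know that losing the gene impairs movement.

Cross the guide line to nos-GAL4 with UAS-Cas9 and screen a few dozen founders. Sequence two independent frameshifting deletions of essential coding sequence, and check whether your target lies inside another gene.

Score trans-heterozygotes at 29°C, inverting vials before eclosion so that immobile adults are counted. Compare numbers with Mendelian expectations and control crosses.

If the nulls move poorly, sequence six replicates each of nulls, matched controls and rescued nulls.

If they move normally, run each reagent in null and wild-type backgrounds. Protection in nulls points to genetic compensation, which could itself be worth profiling. Persistent immobility marks that reagent's effect as an artifact, and sequencing those flies would not explain your protein's function.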